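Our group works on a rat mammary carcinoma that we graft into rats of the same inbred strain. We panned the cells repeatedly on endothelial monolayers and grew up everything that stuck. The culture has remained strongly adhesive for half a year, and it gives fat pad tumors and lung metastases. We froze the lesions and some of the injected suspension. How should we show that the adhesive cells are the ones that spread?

A quick write-up would credit adhesive cells with metastases they may never have formed. Panning carries along parental-like cells, which can persist through half a year of good adhesion assays and then supply nearly all the growth in a rat.

Start by running the original and panned cultures for DNA content, with rat lymphocytes as the diploid standard. Disregard shifts within the peaks' coefficient of variation, roughly 2–4%. Sort any distinct populations and profile their copy number to obtain a second marker of descent. If nothing separates them, you will need a new experiment, for instance with barcoded clones of known adhesiveness.

Next, determine what percentage of tumor cells belongs to the enriched population in your saved suspension, in each primary and in each metastasis. Your stroma is also rat, so a near-diploid tumor population needs a tumor-specific marker to distinguish it from host cells.

Recovery from the lungs supports saying that this population spread. A steep fall from the injected percentage shows only a disadvantage in that mixture and host. Test purified, reassayed cells to see what they do alone.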